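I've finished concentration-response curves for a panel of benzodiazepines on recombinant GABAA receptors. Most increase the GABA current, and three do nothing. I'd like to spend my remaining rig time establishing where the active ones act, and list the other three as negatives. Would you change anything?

Save time for those three. A flat curve can hide benzodiazepine-site potentiation offset by inhibition elsewhere, especially in 4′-halogenated compounds. Run each at 1–3000 nM with and without 3 µM flumazenil, using GABA near EC10. Calculate I(GABA + flumazenil + compound) / I(GABA + flumazenil), corrected against time-matched controls. A reproducible, concentration-dependent drop below 1 reveals inhibition and suggests opposing actions. Evidence for this masking is limited, so check any drop in receptors lacking a functional benzodiazepine site, where it should appear without flumazenil.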